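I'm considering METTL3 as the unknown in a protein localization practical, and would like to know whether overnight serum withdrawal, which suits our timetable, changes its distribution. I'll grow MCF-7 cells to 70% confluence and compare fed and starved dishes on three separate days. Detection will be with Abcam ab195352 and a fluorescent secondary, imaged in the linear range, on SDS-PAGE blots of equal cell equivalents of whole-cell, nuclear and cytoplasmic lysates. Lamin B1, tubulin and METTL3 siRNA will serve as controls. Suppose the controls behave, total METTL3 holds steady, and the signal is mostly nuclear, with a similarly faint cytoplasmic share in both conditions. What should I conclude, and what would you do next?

That result would mean METTL3 is predominantly nuclear in your MCF-7 cells, with no detectable change in its nuclear and cytoplasmic shares after overnight serum withdrawal.

Had a substantial amount left the nucleus, your design should have caught it. Equal cell equivalents preserve the proportions, linear imaging avoids hiding a difference through saturation, and a faint cytoplasmic baseline makes a gain easy to see. The siRNA ties the band to METTL3, while steady total levels argue against export being concealed by degradation. Lamin B1 cannot exclude leakage of soluble nuclear proteins during fractionation, but serious leakage would have produced a strong cytoplasmic band. It could still explain the faint one, so I would not present that as proof of a cytoplasmic pool.

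What you have not shown is that the cells mounted a strong starvation response. MCF-7 cells can retain growth signalling without serum, so there is a risk in extending this to a claim that METTL3 ignores growth signals. Your question, however, concerns the particular treatment that fits your timetable, and you tested that directly on three days. A brief excursion, a very small shift or rearrangement within the nucleus could also have escaped you, but none would give students a visible difference on these blots. I am therefore fairly confident that signalling markers, microscopy or a time course would not alter your teaching decision.

Go ahead with METTL3 as a nuclear unknown, using fed cells and the fractionation protocol you already have. Students can assign its location against lamin B1 and tubulin, and the starvation question needs no further experiments.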